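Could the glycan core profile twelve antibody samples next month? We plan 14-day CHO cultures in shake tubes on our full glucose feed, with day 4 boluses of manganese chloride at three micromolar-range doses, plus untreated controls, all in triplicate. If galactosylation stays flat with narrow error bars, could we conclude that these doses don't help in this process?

We can take them. A null from a small addition to a heavily fed culture makes us ask whether the additive is a raw material, offered beside a far more plentiful relative. Precursors such as galactose can look inactive as boluses yet work when substituted for part of the glucose, possibly because their share of the supply matters. Reports are mixed, so that needs checking whenever a sugar is the candidate.

Manganese, however, is a cofactor of galactosyltransferase. It acts at trace levels and isn't consumed to build the glycan, so it has no need to make up a share of the sugar supply. A bolus is an appropriate way to deliver it. Keep your feed and dosing as planned, and read a flat result as no useful effect at those doses in this process.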